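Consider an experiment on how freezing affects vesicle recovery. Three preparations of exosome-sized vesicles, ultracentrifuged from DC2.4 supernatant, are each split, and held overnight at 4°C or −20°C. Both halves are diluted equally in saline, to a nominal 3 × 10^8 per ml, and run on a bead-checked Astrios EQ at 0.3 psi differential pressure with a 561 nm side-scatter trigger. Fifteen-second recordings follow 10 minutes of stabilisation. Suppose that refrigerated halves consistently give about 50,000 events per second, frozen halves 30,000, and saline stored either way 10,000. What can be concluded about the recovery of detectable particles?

I start by remembering that flow cytometry was developed for cells, which scatter far above background and arrive one at a time. Do these vesicles share those properties?

They certainly lack the brightness, so background matters and only part of the population will cross the trigger threshold. But saline gives 10,000 events per second under either storage condition, so I can reasonably subtract that, leaving 40,000 for refrigerated material and 20,000 for frozen. Missing the dimmest vesicles limits what I can say about the whole population, but the question concerns detectable particles.

Do they arrive singly? Several crossing together would count as one, compressing the difference. At 3 × 10^8 per ml, I have 0.3 particles per picolitre. The Astrios has a fast jet and, at low differential pressure, a narrow sample core. Taking a rough flow of 10 µl per minute and an event window of about a microsecond, I get an effective volume near 0.2 picolitres, occupied around 5% of the time. That flow also predicts roughly the observed particle rate. Correcting for such losses moves the recovery from 50% to about 49%. Occupancy would need to be several times higher to matter, so swarming is an unlikely explanation, and a twofold dilution should simply halve the net rate.

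I also need equal volumes sampled per second to compare rates. With the same diluent, the same pressure and ten minutes of stabilisation, a flow difference large enough to explain this, tracking storage across three preparations, is implausible.

I conclude that overnight storage at −20°C, followed by thawing, recovers about half as many detectable particles as storage at 4°C. This is relative to refrigeration, since fresh material was not measured, and it does not tell me whether the missing particles ruptured, aggregated, stuck to the tube or fell below threshold.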